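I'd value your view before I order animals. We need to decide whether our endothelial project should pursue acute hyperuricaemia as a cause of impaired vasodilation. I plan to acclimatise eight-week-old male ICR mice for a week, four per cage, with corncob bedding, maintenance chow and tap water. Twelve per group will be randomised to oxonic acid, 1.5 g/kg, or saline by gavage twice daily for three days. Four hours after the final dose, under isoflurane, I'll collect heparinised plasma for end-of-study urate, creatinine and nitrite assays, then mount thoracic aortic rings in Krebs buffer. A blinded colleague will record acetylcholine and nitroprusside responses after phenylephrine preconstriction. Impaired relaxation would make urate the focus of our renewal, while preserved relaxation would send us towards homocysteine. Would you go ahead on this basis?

Preserved relaxation would count against urate only if the vessels had actually experienced substantial hyperuricaemia. Mice clear urate rapidly through hepatic uricase, and oxonic acid is a competitive, short-lived inhibitor of that enzyme. The dose is large, but the compound dissolves poorly and oral absorption is limited. Twice-daily gavage could therefore produce only modest peaks lasting roughly a few hours, with near-normal concentrations for much of each day.

The terminal urate assay does not resolve this. A normal value four hours after dosing could mean either that a peak had passed or that none had occurred, while a raised value would say little about the remaining interval. In either case, the information would arrive after all the animals had been used. The rings will also equilibrate in urate-free Krebs buffer, so a rapidly reversible effect could wash away before acetylcholine is added. Both problems favour a negative result, which would redirect the renewal without urate having been fairly tested.

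Other concerns are better covered. Kidney injury could impair relaxation independently, but creatinine should flag a substantial effect. Nitroprusside will help distinguish reduced smooth muscle responsiveness from an endothelial defect. Isoflurane and gavage stress apply to both groups, and the anaesthetic should largely leave the tissue during equilibration. The thoracic aorta does not represent resistance vessels, but its reliance on nitric oxide suits the likely mechanism.

The risk of a false negative is high enough that the full order should wait, and confidence in that judgement is fairly strong, although the regimen may prove adequate. First, run a small pilot measuring urate in promptly chilled and separated plasma at baseline and roughly one, two, four and twelve hours after dosing, proceeding only with a regimen that sustains a predefined elevation. Second, in the main study, keep paired rings in buffer containing urate at the concentration achieved in plasma. Preserved relaxation under those conditions would be a much safer reason to turn towards homocysteine.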